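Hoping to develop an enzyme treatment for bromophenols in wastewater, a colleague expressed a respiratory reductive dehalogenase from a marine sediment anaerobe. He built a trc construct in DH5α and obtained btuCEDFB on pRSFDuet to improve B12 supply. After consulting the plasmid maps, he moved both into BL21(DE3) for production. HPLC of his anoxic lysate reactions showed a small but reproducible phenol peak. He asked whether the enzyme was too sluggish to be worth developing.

He cannot judge the enzyme yet, because the strain he used for cloning may be the better producer. Choosing BL21(DE3) to suit the helper's T7 promoters is understandable, but it can sacrifice most of the attainable dehalogenase activity.

He should return the trc construct to DH5α and bring the helper along. Even unaided, DH5α can outperform BL21(DE3). The high-copy helper can then approximately double cobalt incorporation and activity with no T7 polymerase present. Low-level transcription from many copies is a plausible but unconfirmed explanation.

This advice comes from very few enzymes and may not carry over to his debrominase. Three cultures, grown in replicate, will tell him: both plasmids in BL21(DE3), both in DH5α, and the trc construct with empty pRSFDuet in DH5α. Each should receive 1 µM hydroxocobalamin during growth, followed by anoxic overnight induction at 15 °C with iron, cysteine and 1 mM IPTG. He should compare phenol formed per amount of cells. Before calling the enzyme slow, he should also purify it and check how close it comes to one cobalt per molecule.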